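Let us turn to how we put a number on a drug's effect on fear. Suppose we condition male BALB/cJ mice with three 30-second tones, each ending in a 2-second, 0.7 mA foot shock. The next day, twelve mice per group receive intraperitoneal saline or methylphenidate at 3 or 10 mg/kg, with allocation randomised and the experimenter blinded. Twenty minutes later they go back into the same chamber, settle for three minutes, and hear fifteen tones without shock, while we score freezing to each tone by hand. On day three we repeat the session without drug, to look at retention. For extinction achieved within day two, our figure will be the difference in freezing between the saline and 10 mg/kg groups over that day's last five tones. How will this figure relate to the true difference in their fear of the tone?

Let's follow the signal from the tone to our score sheet. The tone retrieves a memory, the memory produces fear, fear suppresses movement, and we count the seconds of stillness. To read a freezing difference as a fear difference, we need fear to turn into stillness equally well in both groups.

That step is where methylphenidate interferes. At 10 mg/kg intraperitoneally, it is a locomotor stimulant in mice, and a session starting twenty minutes after injection falls within its active period. A mouse can remain afraid yet walk, sniff or move its head, and each movement ends a freezing bout. Blinded scoring faithfully records that loss. Could it be large enough to matter? Strains differ in sensitivity, but even six extra seconds of movement per tone removes twenty percentage points of freezing, which is comparable to a respectable extinction effect and quite plausible at this dose.

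We also return the mice to the conditioning chamber, so tone freezing includes fear of the context. Both groups share that exposure, but any drug effect on contextual freezing enters our difference too. Subtracting pre-tone freezing won't reliably repair either problem, since the baseline can reach its floor and the effects needn't add linearly.

Our figure will therefore most likely overstate how much less the treated mice fear the tone, and it could show a large apparent benefit with no difference in fear at all. We should call it freezing under the drug. Reduced freezing from the very first tones, with more pre-tone movement, would point to an effect on performance or fear expression, and unshocked drug-treated controls would help size the motor effect. For lasting extinction, we should compare the first few drug-free tones on day three, ideally in a different context, remembering that this also reflects consolidation and state dependence and cannot isolate what was achieved within day two.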